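In an electron-rich bromoaminocatechol ether with bromine para to the protected hydroxyl and ortho to a dialkylamino group, removing the methoxymethyl (MOM) protecting group with HCl in methanol also replaces some of the bromine with hydrogen and some with chlorine. This routine deprotection therefore gives a mixture, and proton NMR can mislead because the chloride has the same aromatic splitting pattern as the desired bromide.

The likely explanation is that acid reverses the ring bromination, and the released halogen combines with chloride to chlorinate the ring.

For this substrate, use HBr instead. It gives product that is about 95% pure or better, although trace debromination isn't ruled out.

1. Dissolve the substrate in methanol and cool to −60 °C. About 0.1 M is a reasonable starting point.
2. Slowly add 4 equivalents of acetyl bromide, which generates HBr exothermically.
3. Stir cold for 30 minutes, then at room temperature for 12 hours.
4. Evaporate under vacuum, which is a workable way to isolate the hydrobromide.

Determine the salt composition by elemental analysis before calculating yields. This substrate also has two amine side chains and gives a trihydrobromide.

HCl remains right for the isomer with bromine meta to the emerging hydroxyl and para to methoxy, and for a close analogue with that same ring. Both give nearly quantitative yields after a basic workup. Bromine position probably explains the difference. Halogen loss is also no concern when the ring carries no halogen, or when the next step removes both chlorine and bromine anyway.

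Whether the problem extends to other electron-rich rings with bromine or iodine ortho or para to a hydroxyl isn't established. Check these before committing material, including when using other HCl sources, removing other protecting groups or making hydrochloride salts.

To check, put a few milligrams through the planned HCl treatment and workup, then compare the crude product with the starting material by liquid chromatography–mass spectrometry. Relative to the desired product's ⁷⁹Br ion, the debrominated compound is 78 mass units lower and lacks the bromine isotope pair. The chloride is 44 lower, with a 3:1 pair instead of 1:1. Removing MOM also subtracts 44, so measure from the deprotected product. For iodides, the differences are 126 and 92.

If the reaction is complete and neither side product forms, keep HCl. If either forms from a bromide, try acetyl bromide first and recheck. If halogen loss persists, or an iodide is affected, try milder conditions or another protecting group.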